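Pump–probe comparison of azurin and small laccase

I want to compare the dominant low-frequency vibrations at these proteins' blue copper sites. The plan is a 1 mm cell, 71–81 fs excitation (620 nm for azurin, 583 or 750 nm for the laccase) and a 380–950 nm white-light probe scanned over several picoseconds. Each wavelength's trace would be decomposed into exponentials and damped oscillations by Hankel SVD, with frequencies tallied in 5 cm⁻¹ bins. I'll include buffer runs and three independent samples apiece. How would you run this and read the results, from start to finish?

Let's start with what else could oscillate. Water and cell windows respond around time zero, so we correct probe chirp and use the buffer runs to choose a fit start, roughly 200 fs. Buffer additives and the pump could also reduce or strip copper, but bleached sites mostly cost amplitude without shifting frequencies. We omit reductants and chelators, move the sample, and check absorption before and after.

Could the analysis invent a difference? A 3–5 ps trace gives roughly 7–11 cm⁻¹ Fourier resolution. Model order and bin edges might move a strong mode by a bin or two, but hardly by tens of wavenumbers. We vary rank, fit start and bin origin, and compare with Fourier transforms of the exponential-subtracted traces.

So we run as planned, in matched buffer at an absorbance of roughly 0.3–0.5, with 10–20 fs steps and pump power in the linear range. We tally each sample and pump color separately, since neighboring wavelengths are correlated. Stable peaks absent from buffer identify the dominant copper-coupled vibrations. Reproducible separations beyond roughly 10 cm⁻¹ count as differences, while adjacent bins don't. Our pulses mainly drive modes below roughly 200 cm⁻¹, so Cu–S stretches near 400 cm⁻¹ should be weak or absent.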